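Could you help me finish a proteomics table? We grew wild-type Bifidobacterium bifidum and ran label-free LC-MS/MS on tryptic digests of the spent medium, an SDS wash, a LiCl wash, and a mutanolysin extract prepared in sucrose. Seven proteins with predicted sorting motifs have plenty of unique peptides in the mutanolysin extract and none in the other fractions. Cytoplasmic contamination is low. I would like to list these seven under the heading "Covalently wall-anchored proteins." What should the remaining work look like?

Change the heading for now to "Proteins tightly associated with the cell wall." Your instrument has identified which proteins are in each fraction, but ordinary tryptic peptides do not reveal what held them there. Mutanolysin liberates trapped and tightly bound proteins along with bonded ones. Even a protein with a sorting motif can give your exact profile in cells that have no sortase. How often that happens is not known, so test each candidate.

1. Obtain a comparison strain, which matters far more than deeper coverage. Use either a mutant lacking every sortase or a sorting-motif mutant for each candidate. Check the genome for pilus sortases, which remain active after the housekeeping enzyme is deleted.
2. Grow the parent and mutant together and save their media. Give separate cell aliquots buffer alone, 0.5% SDS for 90 minutes at 25 °C, 1 M LiCl for one hour at 42 °C, or mutanolysin in 0.5 M sucrose with protease inhibitors.
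3. Match the inputs by optical density multiplied by culture volume. Do not normalize different fractions to equal total intensity, since that inflates the sparse ones. Verify that known non-covalently bound proteins are detected in the washes after cleanup.
4. Compare each candidate between strains in all fractions. Movement into the mutant's medium or washes supports sortase-dependent or motif-dependent anchoring, even when much remains in the digest.
5. Mark candidates with unchanged profiles as unresolved. For these, test retention on purified walls after boiling in SDS, or look for the linkage itself.

If your strain is hard to manipulate, go directly to the chemistry. Digest purified walls with a muramidase and a protease, then search for the protein's anchor peptide joined to a peptidoglycan fragment and confirm it by fragmentation. A routine database search will miss that species. Identifying it would demonstrate the bond and justify your original heading for that protein.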